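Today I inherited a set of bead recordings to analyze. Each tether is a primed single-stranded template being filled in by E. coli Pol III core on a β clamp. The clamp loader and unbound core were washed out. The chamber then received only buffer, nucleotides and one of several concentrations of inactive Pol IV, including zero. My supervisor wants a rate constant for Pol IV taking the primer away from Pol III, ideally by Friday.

A rushed number would overstate takeover if it credited Pol IV with every stop. Pol III also stops unaided, so I need the increase over the zero-competitor rate.

Could the inactive enzyme be prolonging runs as well? That worry belongs to forks with a helicase, where additional polymerases may bind and stabilize the helicase without removing the resident enzyme. The spontaneous stopping rate can then change with competitor concentration. My templates are already single-stranded, and no helicase was added. I have no reason to request unwinding controls or fit a helicase stabilization term, so the usual analysis will do.

1. I will convert bead displacement to nucleotides and estimate the smallest detectable run from tethers that never became active.

2. I will mark pauses, starting with a definition of at least three seconds below one tenth of the mean speed and checking that it suits these traces. I will keep uninterrupted runs separate from total extension.

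3. At each concentration c, I will fit an exponential to the run lengths, omitting unresolved bins, to obtain L. Runs that reach the template end count as lower bounds. I will also measure the speed v during movement.

4. I will fit v/L = k₀ + k_ex·c with a single spontaneous stopping rate k₀. The slope k_ex is the constant my supervisor wants. If the plot levels off, I will use its initial linear range and say so.

5. I will resample whole tethers to get a confidence interval, and check that the intercept agrees with the recordings made without Pol IV.

Because free core was removed, Pol IV landing on an already abandoned primer cannot shorten a run relative to that baseline. I can therefore read a positive slope as takeover of the primer. I will report it for this clamp-bound core over the concentrations recorded.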